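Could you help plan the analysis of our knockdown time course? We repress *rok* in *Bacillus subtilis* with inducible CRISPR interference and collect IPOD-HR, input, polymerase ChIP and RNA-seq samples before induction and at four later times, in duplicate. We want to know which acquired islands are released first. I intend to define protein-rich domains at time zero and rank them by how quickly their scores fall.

Expect released Rok domains to rise toward zero. Rok-bound DNA is underrepresented at the interphase, so your starting set would miss it, however relaxed the cutoff.

1. Call both signs at time zero. Make 256 and 512 bp smoothed tracks, and use the former's 90th percentile as the cutoff for the latter's median over 1,024 bp or more. Grow each seed while it passes, never across zero. Repeat on inverted scores with a fresh cutoff, storing the classes separately.
2. Check each negative domain in IPOD versus input before polymerase correction. Drop those lacking depletion there, since correction can create dips at active genes. Require low starting expression, matching duplicates and good unique input coverage.
3. Look at known Rok targets to establish their sign in your hands. The complexes probably partition elsewhere during extraction, but that explanation is unproven.
4. Freeze the boundaries and follow each domain through time. Rank release by increasing polymerase occupancy and RNA, using a rising IPOD score as support.

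Plot islands individually, because only some may wake up while the average hardly moves.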